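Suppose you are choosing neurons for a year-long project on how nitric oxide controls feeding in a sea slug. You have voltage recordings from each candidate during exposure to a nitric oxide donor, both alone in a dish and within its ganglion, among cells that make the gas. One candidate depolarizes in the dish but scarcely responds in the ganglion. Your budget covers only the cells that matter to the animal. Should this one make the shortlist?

Most of us would cross it off. But adding a donor only asks what extra nitric oxide does. A neuron whose neighbors already drive the response to its ceiling will look indifferent, and those neighbors need not even synapse on it. We call that occlusion, and it could make you discard your best candidate.

So lower the background before you choose. Incubate some ganglia with nitric oxide synthase inhibitors and others with vehicle for equal times, extending the incubation until any recovery levels off. Give both the original donor dose, which needs no enzyme. Read the voltage between spikes at fixed times, subtract the starting voltage, and compare the groups.

If inhibition brings the response back toward its size in the dish, keep the cell. You should also see its baseline fall with the inhibitors or a scavenger. Do check, because the evidence for this effect is narrow, and weak or intermittent release may never saturate anything. Without recovery, investigate incomplete inhibition, drug access, opposing inputs, and culture artifacts before deciding.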